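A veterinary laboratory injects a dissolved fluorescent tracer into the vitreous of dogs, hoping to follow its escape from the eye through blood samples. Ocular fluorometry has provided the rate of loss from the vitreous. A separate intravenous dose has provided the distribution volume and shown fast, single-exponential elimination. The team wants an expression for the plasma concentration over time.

The natural first attempt equates vitreal loss with plasma gain: dC/dt = k1·A − k5·C. Here A = D·exp(−k1·t) is what remains of dose D, C is the central amount, and k5 is the elimination rate constant.

But fluorometry records only departure. If tracer waits in a transit pool B, then dB/dt = k1·A − k2·B, giving

B = D·k1·[exp(−k1·t) − exp(−k2·t)]/(k2 − k1).

Now integrate dC/dt = k2·B − k5·C and divide by volume for concentration. Fast elimination makes plasma track B about 1/k5 later, so setting dB/dt to zero yields

Tmax ≈ ln(k2/k1)/(k2 − k1) + 1/k5.

As k2 approaches k1, the first term becomes 1/k1. A 10-hour vitreal half-life then implies a peak near 15 hours instead of within the first few.

Neither existing measurement contains k2. Experimental support is also mixed, with some compounds peaking well within one vitreal half-life, so check in your dogs. Simulate direct entry alongside transit with k2 ranging threefold around k1. Sample closely from the first hour through three vitreal half-lives, continuing to six. Fit k2 with k1 and k5 fixed, and compare the curves' shapes, since their areas are equal.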